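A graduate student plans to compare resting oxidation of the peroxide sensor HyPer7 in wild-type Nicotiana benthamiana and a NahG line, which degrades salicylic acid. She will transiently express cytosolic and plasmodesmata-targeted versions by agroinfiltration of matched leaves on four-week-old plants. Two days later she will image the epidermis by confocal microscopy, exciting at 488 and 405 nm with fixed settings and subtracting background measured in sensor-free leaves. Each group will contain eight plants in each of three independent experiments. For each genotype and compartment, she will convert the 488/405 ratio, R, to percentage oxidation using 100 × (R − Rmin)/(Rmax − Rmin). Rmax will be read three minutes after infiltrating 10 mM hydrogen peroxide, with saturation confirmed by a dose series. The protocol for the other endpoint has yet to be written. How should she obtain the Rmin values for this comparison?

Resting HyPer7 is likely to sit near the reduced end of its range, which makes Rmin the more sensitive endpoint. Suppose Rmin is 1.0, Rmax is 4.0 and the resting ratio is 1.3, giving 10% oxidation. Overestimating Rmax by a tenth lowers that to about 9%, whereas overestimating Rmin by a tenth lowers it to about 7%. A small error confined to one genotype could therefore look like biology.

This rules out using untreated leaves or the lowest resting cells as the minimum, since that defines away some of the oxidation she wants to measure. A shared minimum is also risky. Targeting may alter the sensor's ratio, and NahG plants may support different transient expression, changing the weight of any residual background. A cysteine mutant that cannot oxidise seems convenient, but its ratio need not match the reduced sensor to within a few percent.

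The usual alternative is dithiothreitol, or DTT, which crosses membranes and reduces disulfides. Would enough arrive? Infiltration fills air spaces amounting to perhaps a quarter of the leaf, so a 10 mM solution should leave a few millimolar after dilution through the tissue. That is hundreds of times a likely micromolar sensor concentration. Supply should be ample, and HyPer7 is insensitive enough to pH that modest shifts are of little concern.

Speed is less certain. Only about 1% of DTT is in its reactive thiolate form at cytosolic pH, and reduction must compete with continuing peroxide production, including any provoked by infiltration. Could DTT itself provoke that production? A large dose of reductant stresses living cells, and HyPer7 reacts with peroxide far faster than it is reduced. Salicylic acid influences redox metabolism, so the balance could tip towards oxidation in NahG even if DTT works in wild type. Waiting would not expose this, since a raised ratio can plateau too.

She should therefore compare 10 mM DTT with mock infiltration at the same delay in every genotype and compartment, rejecting it wherever it fails to lower the ratio. For those groups, she should co-express ascorbate peroxidase targeted to the sensor's compartment, without DTT, and accept that minimum only if it falls below a control lacking the enzyme. If NahG still has no valid minimum, she should apply the wild-type endpoints for each compartment to both genotypes and label the scale as referenced to wild type. Similar maxima would ease the concern about sharing endpoints, while different maxima would mean reporting ratios relative to wild-type mock. Any genotype difference should also be visible in the raw ratios.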